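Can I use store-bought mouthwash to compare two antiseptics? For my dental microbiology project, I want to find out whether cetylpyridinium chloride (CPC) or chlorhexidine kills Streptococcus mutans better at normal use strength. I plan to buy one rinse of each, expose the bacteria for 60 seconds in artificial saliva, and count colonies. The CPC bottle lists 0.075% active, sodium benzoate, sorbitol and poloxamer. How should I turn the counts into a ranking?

Most people would calculate a log reduction for each bottle and write the active's name beside it. That ranks the two products, but it can misrank the compounds, because other ingredients can make an active look much weaker than it is.

Your label includes a known example. In laboratory tests against SARS-CoV-2, benzoate cuts CPC's activity. Expect upward of 5 log10 in 30 seconds from 0.07% CPC alone, but as little as about 3 from a rinse with benzoate. Whether this carries over to S. mutans at 60 seconds is an open question, so start with a design that checks it:

1. Get both antiseptics as reagents, and prepare each alone at its label strength. For CPC, that is 75 mg per 100 mL. If your budget covers only one change, make it this one.
2. Make a second CPC solution containing sodium benzoate at the product's level. Ask the manufacturer for the amount, or start at 0.1% and state that assumption.
3. Make separate CPC solutions with poloxamer and with sorbitol. Do likewise for suspect ingredients in the chlorhexidine rinse.
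4. Match pH across the prepared solutions. Use the same saliva load, bacterial density and 60-second contact for these, both bottles and a water control.
5. Stop each exposure with a neutralizer validated for that antiseptic, then dilute and plate. Repeat with independent cultures.
6. Divide the control count by the treated count and take log10. A consistently smaller value after one addition means that ingredient is interfering.
7. Where plates are blank both with and without an ingredient, reduce the concentration or time until you can count survivors.

Build your ranking from the two single-compound solutions, and present the bottles separately as a product comparison.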